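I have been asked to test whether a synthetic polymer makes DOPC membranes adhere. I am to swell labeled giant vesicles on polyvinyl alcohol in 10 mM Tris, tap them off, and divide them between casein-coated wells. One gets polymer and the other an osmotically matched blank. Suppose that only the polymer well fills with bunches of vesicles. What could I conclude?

My readout is togetherness, so I should ask whether the harvest could supply it. Things that grow packed on a surface can be knocked off still packed. DOPC does this at around 150 mM NaCl, where it swells into crowded, attached domes and needs sparse lipid and gentle pipetting to come off singly.

My buffer, though, is just 10 mM Tris. There the vesicles grow as separate, closed spheres, and tapping releases them individually. Both wells also share one harvest. Bunches confined to the treated well would therefore support polymer-induced adhesion in this buffer. I will swell for an hour, tap gently as planned, and transfer with a cut tip.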